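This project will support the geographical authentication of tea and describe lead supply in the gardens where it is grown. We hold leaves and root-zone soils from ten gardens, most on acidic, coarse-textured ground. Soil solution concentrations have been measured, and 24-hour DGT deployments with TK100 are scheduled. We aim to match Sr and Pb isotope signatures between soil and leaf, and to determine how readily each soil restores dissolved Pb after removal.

Resupply endpoint. Pb resupply will be estimated from additional Chelex samplers deployed under identical conditions. Proton release from TK100 appears to mobilize sorbed Pb and can raise estimates about three to ten times. Our soils may buffer acid poorly and fall toward the upper end.

Calculation. Bound mass will be M = ce(Vlayer + Veluate)/fe, where ce is eluate concentration and fe is the recovery specific to the resin and fraction. We will then compute R = MΔg/(DAt × csolution), with diffusion layer thickness Δg, diffusion coefficient D, window area A and duration t.

Decision rules. Chelex will govern interpretation wherever TK100 clearly exceeds it, whether or not R passes 1. Unpaired TK100 results will be listed as upper bounds without adjustment. Clean soils may yield too little Pb in a day and will then be recorded as unquantifiable.

Authentication endpoints. TK100 will supply the isotope ratios, since Chelex retains Sr poorly. It will not be used to predict leaf Sr concentrations. Pb isotope ratios will be cross-checked between resins, because evidence of agreement is limited to isotopically uniform soils.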